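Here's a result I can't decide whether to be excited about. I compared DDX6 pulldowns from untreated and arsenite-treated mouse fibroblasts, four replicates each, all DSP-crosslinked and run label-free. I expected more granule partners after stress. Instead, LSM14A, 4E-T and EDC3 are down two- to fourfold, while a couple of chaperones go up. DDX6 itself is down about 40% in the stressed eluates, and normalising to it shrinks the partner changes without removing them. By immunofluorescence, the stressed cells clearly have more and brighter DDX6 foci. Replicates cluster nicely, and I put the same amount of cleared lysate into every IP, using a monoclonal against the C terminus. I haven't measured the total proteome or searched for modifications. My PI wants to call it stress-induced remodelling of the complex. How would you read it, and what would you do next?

My first suspicion is that stress has moved the partner-rich pool of DDX6 into the pellet. Crosslinked granules are easily lost in the clearing spin, leaving you to immunoprecipitate the freer DDX6. That would explain brighter foci, less bait and fewer partners per bait. Equal lysate input and tight replicates wouldn't protect against it, so I wouldn't call this remodelling yet.

The quickest test is to repeat the preparation and blot matched fractions of whole lysate, cleared input, pellet, unbound material and eluate for DDX6, LSM14A, EDC3 and 4E-T. Dissolve the pellet in 2% SDS and heat everything with 50 mM DTT to reverse the DSP. If the proteins shift into the pellet with stress, titrate DSP over 0.5 to 100 µM in both conditions, alongside no DSP and your current dose. Some proteins in large RNA assemblies pellet at the usual 1 mM but stay soluble near 10 µM, so if DDX6 is one, a few twofold dilutions won't be enough. Choose the highest dose that doesn't add to the pellet, and check that it improves partner recovery. If they pellet even without DSP, sonicate in RIPA before clearing and confirm that they now stay soluble, or analyse the pellet separately.

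If the inputs match but more DDX6 stays unbound after stress, suspect epitope masking. All three partners bind the C-terminal RecA-like domain, so your antibody may miss crowded, crosslinked complexes. An N-terminal antibody or tag should help. If the partners instead fall in whole lysate, you have an abundance change, and should interpret the IPs against a total proteome.

Meanwhile, search your existing data again for phosphorylation, and check that each decrease holds across several unmodified peptides. Arsenite induces 4E-T phosphorylation, though an unenriched search could miss it. I wouldn't build much on the chaperones, since arsenite causes widespread misfolding and they may also rise in an IgG control.

I'd get excited if the loss persists with comparable extraction, a second antibody and a reciprocal LSM14A or EDC3 pulldown. Co-stain for those partners too, since their accumulation in the brighter foci would favour redistribution. If extraction stays unequal, proximity labelling with denaturing lysis is a good fallback. For now, you can tell your PI that stress reduces partner recovery with soluble DDX6.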